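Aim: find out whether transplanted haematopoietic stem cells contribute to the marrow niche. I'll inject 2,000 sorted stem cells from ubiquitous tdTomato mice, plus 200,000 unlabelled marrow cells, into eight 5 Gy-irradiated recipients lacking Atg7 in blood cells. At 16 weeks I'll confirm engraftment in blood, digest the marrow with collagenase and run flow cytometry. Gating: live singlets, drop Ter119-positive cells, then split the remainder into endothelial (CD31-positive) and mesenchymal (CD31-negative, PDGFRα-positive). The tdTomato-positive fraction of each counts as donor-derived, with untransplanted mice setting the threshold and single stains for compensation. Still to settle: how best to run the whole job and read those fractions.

Your label starts in stem cells, but by sixteen weeks it will be in their blood descendants, probably dominating the marrow because Atg7-deficient host cells compete poorly. Digestion releases those cells abundantly while leaving some stroma on the bone. Dropping Ter119 removes most erythroid cells, but nothing in your gating removes leukocytes. Many leukocytes and progenitors express CD31, and they vastly outnumber endothelium, so your endothelial gate will be mostly donor blood cells.

The PDGFRα gate should be cleaner, but true mesenchymal cells are so rare that slight nonspecific staining, or donor fragments stuck to host cells, could supply its positives. Untransplanted mice and single stains cannot correct for this. Adding CD45 fixes most of the problem, although early erythroid cells and platelet material can still slip through.

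As written, expect a large tdTomato-positive endothelial fraction that tracks blood chimerism, and possibly a small mesenchymal one, even with no niche contribution. Before starting, add CD45, CD71 and CD41 to the exclusions, keeping CD71 gating to bright cells, and require VE-cadherin or endomucin with CD31, and ideally LepR with PDGFRα. Pilot the digestion on flushed marrow plus crushed bone to check that these epitopes survive. Include fluorescence-minus-one controls, and co-digest unlabelled marrow with sorted tdTomato blood cells to measure false positives.

At harvest, report marrow chimerism and absolute counts alongside each fraction, and keep one femur for sections. Count a contribution only if it exceeds the mixing control and imaging shows nucleated, CD45-negative, tdTomato-positive cells in vessel walls or stromal positions. Even then, rare cells could reflect fusion or sort contaminants.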